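A metabolism researcher naturally assumes that a labelled precursor yields labelled product. Yet in mice whose usual pathway is blocked, labelled nicotinic acid can raise the coenzyme NAD+ without labelling it, probably because an enzyme swaps the marked ring away.

Similarly, time on a rotating rod is meant to measure a rat's recovery from spinal injury, but a capable rat may refuse to hold on and score zero. Each measurement carries a hidden condition, and undercounts whatever fails it.

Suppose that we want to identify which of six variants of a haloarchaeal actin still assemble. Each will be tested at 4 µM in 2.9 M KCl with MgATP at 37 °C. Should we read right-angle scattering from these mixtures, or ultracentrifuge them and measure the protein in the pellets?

The optical route also has a hidden condition. Assembly, like NAD+ synthesis or motor ability, is what matters, while scattering strongly, like keeping the label or cooperating, is additional. Working variants could therefore be classed as dead.

Choose the centrifuge, since a haloarchaeal actin can pellet with ATP while giving no detectable scattering. Incubate each variant with 2.5 mM MgATP, and separately with MgADP, for three hours, then spin at about 436,000 × g for 30 minutes, counting only ATP-dependent pelleting because aggregates also sediment. If an optical assay is needed later, pilot 17.6% PEG 8000 with three-hour endpoints, ADP controls and PEG-containing blanks. This can bring critical concentrations close to those from PEG-free pelleting, but the evidence covers one protein, so confirm the agreement for each variant.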